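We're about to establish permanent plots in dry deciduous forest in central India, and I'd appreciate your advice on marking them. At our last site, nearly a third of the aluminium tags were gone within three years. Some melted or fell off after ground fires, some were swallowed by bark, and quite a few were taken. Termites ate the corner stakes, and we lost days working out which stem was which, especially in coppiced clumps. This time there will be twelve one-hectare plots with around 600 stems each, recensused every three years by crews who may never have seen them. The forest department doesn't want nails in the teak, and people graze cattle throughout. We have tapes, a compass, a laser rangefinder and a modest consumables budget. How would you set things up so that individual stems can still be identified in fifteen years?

Make a stem map your primary record, so that lost tags hardly matter. Grid each plot at 20 m and map stems to within about 0.5 m by bearing and distance from the grid points.

Mark corners with concrete posts and grid points with buried rebar under cairns, recording bearings and distances to three witness trees per corner.

Paint a number and measurement band on every stem, repainting each census. Add stamped stainless steel tags on slack wire loops, above grass flames and cattle, loosening them each visit. Explaining the plots to graziers may reduce theft.

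In coppice, number the stool and each stem (214.1, 214.2), photograph it from the north, and never reuse numbers. Give crews the maps, photos, species and previous diameters, and have a newcomer test one plot first.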